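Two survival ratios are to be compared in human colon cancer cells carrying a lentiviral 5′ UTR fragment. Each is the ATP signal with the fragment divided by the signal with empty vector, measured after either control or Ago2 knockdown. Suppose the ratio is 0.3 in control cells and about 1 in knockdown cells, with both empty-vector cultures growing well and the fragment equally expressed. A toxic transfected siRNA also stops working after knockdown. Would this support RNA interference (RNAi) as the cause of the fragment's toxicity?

Write the survival ratio as S = exp[−(A + B + N)], where A is killing through Ago2, B is RNAi through the other three Argonautes, and N is toxicity unrelated to RNAi. In this simple model, thorough knockdown removes A and leaves the rest, so:

A = ln(S_knockdown / S_control)

B + N = −ln(S_knockdown)

The measurements cannot separate B from N, which matters when killing persists. In HCT116 colon cancer derivatives, Ago2 loss blocks transfected seed-acting siRNAs while lentiviral shRNAs stay toxic, so rescuing an siRNA does not establish that B is zero for an expressed RNA. Labs differ on this result, and anyone interpreting a failed rescue has to check their own cells with a seed-acting control expressed like the transcript.

Here, however, survival returns to about 1. Substitution gives A = ln(1/0.3) ≈ 1.2 and B + N ≈ 0. No toxicity remains to be assigned, whatever makes shRNAs behave differently.

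Take the rescue at face value, and report that the fragment's toxicity requires Ago2, supporting an RNAi mechanism.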